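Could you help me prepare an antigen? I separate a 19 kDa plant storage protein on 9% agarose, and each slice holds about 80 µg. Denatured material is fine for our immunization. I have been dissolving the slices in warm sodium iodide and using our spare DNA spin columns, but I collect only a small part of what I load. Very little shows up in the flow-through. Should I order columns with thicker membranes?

A thicker membrane is unlikely to help, because your protein seems to bind already. The likely loss is protein that never comes off, and your best remedy is about 1% fresh β-mercaptoethanol added before you warm the slice. It may prevent oxidative crosslinking during melting. Saving the reductant for the elution buffer leaves recovery poor.

For a 100 µL slice, add 1 mL of 7.5 M NaI and 400 µL of 3.75 M NaCl, giving 5 M and 1 M respectively. Mix in 15 µL of β-mercaptoethanol. Bring the pH just below 5, which modestly helps a protein as small as yours bind. Warm only until the agarose disappears, and load the column in portions.

Rinse with absolute ethanol, as a 70% wash strips protein away. Collect your antigen in 0.1% SDS, 20 mM Tris, pH 8.

The evidence comes from one laboratory, so before committing the batch, process two matched slices, omitting the reductant from one, and compare their eluates with the input on SDS-PAGE.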